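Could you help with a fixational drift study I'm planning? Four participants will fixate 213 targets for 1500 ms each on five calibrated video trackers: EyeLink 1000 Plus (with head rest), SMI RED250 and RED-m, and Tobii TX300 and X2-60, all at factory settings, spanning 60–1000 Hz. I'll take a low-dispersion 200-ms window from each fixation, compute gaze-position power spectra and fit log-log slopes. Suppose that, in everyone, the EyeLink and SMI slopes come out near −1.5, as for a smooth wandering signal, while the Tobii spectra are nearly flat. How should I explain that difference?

It is tempting to say that the EyeLink and SMI systems resolve drift while Tobii noise buries it, but I need to ask what the spectra respond to. Each reflects eye movement plus camera noise, after whatever processing the manufacturer applies. At factory settings, EyeLink applies a heuristic filter and SMI output is typically smoothed too, whereas Tobii samples are generally much less filtered.

What would I see if the eye did not move at all? Unfiltered, independent noise would give a flat spectrum. Smoothing that same noise would suppress high frequencies and produce a wandering trace, readily giving a slope near −1.5. A 200-ms window only covers frequencies from 5 Hz upward, so much of the fit lies where filters act.

Could real drift still dominate? Over 200 ms it amounts to roughly a few arcminutes, comparable to or below the noise of many video trackers, and its power falls steeply with frequency. It may contribute at the lowest frequencies, especially on the EyeLink, but is unlikely to set the whole slope. Agreement across participants does not help, since they all pass through the same filters.

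I would explain the difference as most likely due to built-in filtering, and would not take −1.5 as evidence of drift. To confirm it, I would record stationary artificial eyes with identical settings, then repeat with filters disabled wherever possible. I expect the artificial eyes to reproduce the split and the unfiltered spectra to flatten. Only human power exceeding that instrument baseline is a candidate for drift.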